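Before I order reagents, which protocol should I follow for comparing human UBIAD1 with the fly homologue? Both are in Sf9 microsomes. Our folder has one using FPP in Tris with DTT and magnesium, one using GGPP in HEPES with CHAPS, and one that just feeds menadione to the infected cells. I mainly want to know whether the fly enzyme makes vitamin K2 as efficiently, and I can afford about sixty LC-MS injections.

Follow the Tris and DTT protocol, but substitute GGPP so that you make MK-4, and start without magnesium. With human UBIAD1 microsomes, it helps the FPP reaction but can suppress the GGPP one. DTT supplies the reduced menadione, while CHAPS could affect the homologues differently and cell feeding depends on uptake and cellular GGPP.

Start at pH 8.5 with 2 mM DTT and 50 µM GGPP, at 25 °C to be fair to the fly. Optima may vary with preparation, species and GGPP concentration, so test both enzymes at 0, 1 and 10 mM magnesium, at pH 7 and 8.5. Order MK-4 and an internal standard too, and normalise rates to a shared tag by blot.

Spend 10 injections on standards and mocks, 12 on magnesium and pH, 8 on linearity, and 30 on both enzymes at five menadione concentrations (roughly 10 nM to 1 µM, bracketing the human Km) across three preps. If the fly enzyme looks weak in the pilot, try FPP, retitrating magnesium, and monitor MK-3, since its donor preference may differ.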